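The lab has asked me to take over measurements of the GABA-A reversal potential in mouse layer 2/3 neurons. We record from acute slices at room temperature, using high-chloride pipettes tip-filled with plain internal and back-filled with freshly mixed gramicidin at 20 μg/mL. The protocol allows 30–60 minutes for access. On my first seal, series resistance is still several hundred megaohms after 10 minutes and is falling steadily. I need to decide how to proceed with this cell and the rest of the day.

I should keep this seal and give it the 30–60 minutes the protocol allows. Such a wait is wasteful when warm, fresh gramicidin at 80 μg/mL meets the membrane directly in living cortex. There, good patches open within about 10 minutes, and those still over 100 MΩ reportedly never recover. My preparation lacks that fast start. A quarter of the concentration has to diffuse through a plain tip fill and then form pores in cool tissue. High, steadily falling resistance is what I should expect at this stage, so I will carry on as usual.

1. I will keep timing from the gigaseal and check a −10 mV step every few minutes, watching the holding current for signs of a failing seal.
2. I will obtain series resistance, Rs, in MΩ by dividing 10 by the peak transient in nA, and plot it as I go.
3. Once Rs has steadied at a usable level, below about 100 MΩ, I will evoke GABA-A currents at several holding voltages. If access is still poor at an hour, or the seal deteriorates, I will try another cell.
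4. I will correct each voltage for the drop across Rs and find where the GABA-A current crosses zero. Measuring Rs again afterward will show whether access changed during the run.
5. Throughout, I will watch for the reversal jumping toward 0 mV and staying there. That would mean the membrane has ruptured and pipette chloride has entered, so later measurements would have to be discarded.
6. To finish, I will break in on purpose. Seeing the jump only then supports the patch having been intact.

For the remaining cells, I will budget up to an hour of perforation each and renew the gramicidin solution as our protocol directs. Nothing about this first patch calls for changing the schedule.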